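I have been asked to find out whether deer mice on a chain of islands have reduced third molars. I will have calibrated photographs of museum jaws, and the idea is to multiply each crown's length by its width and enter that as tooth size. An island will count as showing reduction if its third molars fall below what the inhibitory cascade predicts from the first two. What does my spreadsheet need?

It needs to keep the lengths as a measure in their own right. If these were cotton mice, area would tell me the third molar was below prediction, while length on those very teeth would put it above. An area ratio is a length ratio times a width ratio, and the two need not change in step along the row. I don't know that deer mice behave this way, but I have no grounds for assuming agreement or for treating area as the truer size.

So I will keep only rows with all three molars measurable and analyze that set twice. With M1, M2 and M3 as lengths, I will subtract 2(M2/M1) − 1 from M3/M1 for each mouse and average by island. Then I will repeat that with areas. A negative mean points to a shortfall, and bootstrapping the mice for a 95% interval seems a sensible check on it.

I will write "reduced in length and area" only where both clearly fall short. Every other island gets a separate statement for each measure.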